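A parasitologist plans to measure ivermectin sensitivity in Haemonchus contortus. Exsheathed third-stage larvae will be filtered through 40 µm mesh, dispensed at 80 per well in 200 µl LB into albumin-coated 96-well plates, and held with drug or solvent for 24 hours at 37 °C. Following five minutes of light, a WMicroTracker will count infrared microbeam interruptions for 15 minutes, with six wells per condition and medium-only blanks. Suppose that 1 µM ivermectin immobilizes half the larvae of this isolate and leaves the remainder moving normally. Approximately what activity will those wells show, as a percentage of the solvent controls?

The instrument counts beam interruptions, so your answer depends on whether 40 moving larvae generate about half as many as 80. The main concern is saturation: if larvae frequently cross a beam together, separate movements merge into one count, and halving the number of movers reduces the signal by less than half.

For those wells to read even 70%, doubling from 40 to 80 movers would have to add only about 40% more counts, which requires substantial crowding. Exsheathed Haemonchus L3 are only roughly 0.7 mm long and 20–25 µm wide. Eighty cover roughly 1 mm² of a flat well floor of about 30 mm², so each narrow beam should be clear much of the time. Clustering, particularly in round-bottomed wells, would increase overlap, but the mesh removes initial clumps and albumin limits sticking. I would expect modest compression at most.

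Paralyzed larvae could also contribute counts when their neighbors nudge them. However, the detector responds to changes in light, so a larva lying still adds essentially nothing, and occasional nudges should be minor beside continuous undulation. The light stimulus and recording period are the same for treated and control wells.

You should expect about 50% of solvent-control activity after subtracting the medium-only blanks, with any crowding nudging that slightly upward. If you want to document proportionality, a row containing 20, 40 and 80 untreated larvae will do it, but the plan is reasonable as it stands.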